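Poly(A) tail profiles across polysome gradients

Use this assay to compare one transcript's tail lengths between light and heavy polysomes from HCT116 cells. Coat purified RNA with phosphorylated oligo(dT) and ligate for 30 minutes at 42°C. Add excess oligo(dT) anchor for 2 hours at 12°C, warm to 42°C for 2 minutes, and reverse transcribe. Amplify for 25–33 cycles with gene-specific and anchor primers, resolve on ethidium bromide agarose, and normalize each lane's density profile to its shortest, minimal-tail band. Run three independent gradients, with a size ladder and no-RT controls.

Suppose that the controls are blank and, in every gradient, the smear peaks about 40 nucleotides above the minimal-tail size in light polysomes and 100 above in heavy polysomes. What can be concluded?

The first thing I would check is whether oligo(dT) could run out, since incomplete coating lets the anchor prime internally and understates tail length. Roughly, a microgram of RNA contains a few picomoles of tail adenosine, whereas a typical 20 ng of oligo(dT) supplies about 60 picomoles of thymidine. At ordinary inputs there is ample excess, and a shortage would have to affect the light fractions selectively in every gradient to create your result.

PCR could also distort the profiles, because it favours short products and may plateau by 33 cycles, while ethidium favours long products by mass. For an amplicon of roughly 300 base pairs, however, another 60 adds only about 20% to the staining, and that weighting applies in both lanes. Unequal amplification could move a broad peak somewhat, but is unlikely to generate a reproducible 60-nucleotide separation. Normalizing to the minimal-tail band rescales each profile without moving its peak.

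You can conclude that this transcript carries longer poly(A) tails in heavy polysomes than in light ones, by roughly 60 nucleotides at the peak. The absolute lengths are approximate, and the association does not establish that longer tails cause greater ribosome loading.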